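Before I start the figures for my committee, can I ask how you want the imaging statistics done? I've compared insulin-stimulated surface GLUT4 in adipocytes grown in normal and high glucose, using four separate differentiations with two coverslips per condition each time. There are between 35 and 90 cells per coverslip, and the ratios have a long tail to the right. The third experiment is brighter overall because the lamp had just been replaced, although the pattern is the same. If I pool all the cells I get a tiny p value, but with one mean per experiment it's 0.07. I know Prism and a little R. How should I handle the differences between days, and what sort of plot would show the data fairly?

Use the four differentiations as your n, paired by day. Pooling treats cells as independent, making that tiny p value misleading.

Log-transform each cell's ratio to tame the tail, average per coverslip, then average the two coverslips. Run a paired t test on those four pairs in Prism. Pairing on logs cancels proportional brightness changes, so keep experiment three. Report the back-transformed fold change with its 95% confidence interval.

Make a SuperPlot on a log axis, with faint cells colored by experiment and large experiment means joined across conditions.

If your 0.07 was unpaired or unlogged, it may shrink. If not, present the estimate as uncertain, and fix the size of any follow-up beforehand rather than adding runs until it passes.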